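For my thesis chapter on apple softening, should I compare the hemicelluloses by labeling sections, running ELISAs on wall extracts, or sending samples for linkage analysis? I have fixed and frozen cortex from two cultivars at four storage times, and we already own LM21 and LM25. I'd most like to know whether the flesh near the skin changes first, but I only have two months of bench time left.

Label sections, since they show directly whether the outer flesh changes first, provided your fixed pieces retain skin or have a known depth.

Embed three fruit per cultivar and time in LR White, starting with the first and last dates. Label 1 µm sections with LM21 and LM25 at 1:10, include no-primary controls, and measure wall intensity against distance from the skin at fixed exposure. Pectin can mask both epitopes, so pretreat adjacent sections with 0.1 M sodium carbonate, then pectate lyase (10 µg/mL), for two hours each. Otherwise, pectin loss could look like hemicellulose gain.

ELISAs on 4 M KOH extracts are better for comparing overall levels, so add them if time remains or orientation was lost. Skip linkage analysis unless you need structural evidence, as turnaround could consume your two months.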